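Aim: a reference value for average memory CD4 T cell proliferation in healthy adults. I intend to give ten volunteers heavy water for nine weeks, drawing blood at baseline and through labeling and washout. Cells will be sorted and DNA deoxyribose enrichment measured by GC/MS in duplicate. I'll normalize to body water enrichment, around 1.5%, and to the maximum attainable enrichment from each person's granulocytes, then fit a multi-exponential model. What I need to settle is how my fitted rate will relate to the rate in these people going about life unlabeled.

The deuterium first enters body water, where losses and dilution are accounted for by measuring enrichment. At 1.5%, it is far below the levels, roughly tenfold higher or more, that disturb cell division.

It next enters stable carbon–hydrogen bonds in deoxyribose. Some DNA precursors are salvaged unlabeled, but granulocyte normalization corrects for this provided T cells use similar pathways. A mismatch would bias the rate proportionally, and should be small for purine deoxyribose, which is mostly newly synthesized. Deuterated glucose can yield different estimates, but its short labeling periods and fluctuating precursor enrichment explain that more readily than altered proliferation.

Once in DNA, label stays until the cell dies, migrates or changes phenotype, and repair adds little. Briefly lived cells could be undercounted, but nine weeks of labeling, early sampling and a multi-exponential fit largely accommodate them. Labeled naive cells entering the memory pool add some signal, probably a minor share in healthy adults. Tissue-resident cells are left unsampled.

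The fitted rate, averaged across components by their pool sizes, should therefore closely match the unlabeled rate in these volunteers, with no heavy-water correction. It can serve as a reference for circulating memory CD4 T cells, likely roughly 0.5–1% per day.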